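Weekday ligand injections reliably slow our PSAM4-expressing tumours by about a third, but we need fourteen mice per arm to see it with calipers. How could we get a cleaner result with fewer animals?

Your best bet is to enlarge the effect with continuous dosing and analyse whole growth curves. Fourteen per arm is about right for a one-third reduction with 30% variation. At the same SD, a 50% reduction would need about seven.

I'd make these changes, in order.

- Reanalyse your existing data first, since that costs no mice. Fit log volume over time in a mixed model with a slope for each mouse, and test the treatment by time interaction. Simulating groups of six, eight and ten from that fit will show what you need.
- Close the dosing gaps, because tumours may recover overnight and at weekends. Excitable cells might even overshoot, having compensated for the silencing. That's uncertain with PSAM4, so check calcium activity or phospho-CREB after ligand withdrawal in culture. If you use varenicline, drinking water or an osmotic minipump are both practical. Pumps give steadier exposure but need surgery, while seven-day injections are the simplest fallback. Pilot it in a few mice, since sustained agonist could desensitise the channel and work less well than pulses.
- Enrol each mouse when its tumour reaches about 80 to 120 mm³, and randomise within size blocks and cages. This removes failed takes and much of the variation in lag.
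- Check PSAM4 expression in endpoint tumours. If treated ones have lost it, negative cells are diluting your effect, so sort for a uniformly expressing pool before implanting.
- Reduce implantation and measurement noise. Inject one well-mixed cell preparation in 50% Matrigel, and have one blinded person measure three times a week. Compare caliper volumes with excised weights, and consider ultrasound only if they agree poorly.

If your protocol permits, you could also put PSAM4 and control tumours on opposite flanks and give every mouse ligand. That controls for off-target drug effects and saves animals when the two sides grow similarly, although you still need a small vehicle group to compare the lines' baseline growth.

Eight to ten per arm is a reasonable target, but let the simulation set the number.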